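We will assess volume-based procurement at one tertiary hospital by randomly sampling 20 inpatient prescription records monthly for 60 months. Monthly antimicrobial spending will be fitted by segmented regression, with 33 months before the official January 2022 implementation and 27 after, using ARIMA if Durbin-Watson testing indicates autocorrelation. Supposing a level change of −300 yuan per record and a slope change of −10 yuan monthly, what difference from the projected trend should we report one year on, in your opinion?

Let's draw the projected line, then the fitted line after implementation. The gap starts at −300 yuan and widens by 10 each month, so twelve months later we have −300 + 12 × (−10) = −420. ARIMA errors would affect the estimation and uncertainty, but leave that arithmetic intact.

Now, what does spending respond to? It reflects price, quantity and who was admitted. If procurement did nothing, could we still see a drop? Our series runs from April 2019 to March 2024, so it includes COVID disruption, and the one-year mark falls in China's major infection wave. With 20 records monthly, a few expensive patients can move a point substantially. One odd month is unlikely to create a sustained 300-yuan step, but a lasting change in admissions could contribute. We can check case mix and refit without the disrupted months.

We should also ask whether prices changed on the official date. A month's lag would matter little at one year, whereas substantial earlier price cuts would bend our projected baseline. Nothing given shows that happened, and pharmacy purchase records would settle it.

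We should report spending about 420 yuan per record below the projected trend twelve months after implementation, in January 2023, with a confidence interval using both coefficients' variances and their covariance. That assumes January 2022 is coded as zero; if it is coded as one, −420 applies to December 2022. This is the modelled gap at that month, associated with procurement, and should not be presented as a cumulative annual saving.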